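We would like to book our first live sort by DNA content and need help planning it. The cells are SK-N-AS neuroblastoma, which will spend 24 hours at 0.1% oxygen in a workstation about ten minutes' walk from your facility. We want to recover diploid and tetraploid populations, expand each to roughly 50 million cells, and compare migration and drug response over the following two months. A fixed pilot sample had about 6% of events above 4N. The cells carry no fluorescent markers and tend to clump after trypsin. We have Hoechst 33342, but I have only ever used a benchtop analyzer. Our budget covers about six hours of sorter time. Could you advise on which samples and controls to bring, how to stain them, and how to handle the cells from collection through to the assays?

I'd book a 90-minute pilot and keep the rest for two sorts. The 4N peak includes diploid G2/M cells, and your 6% may include clumps, so collect 2N and above-4N singlets, then re-enrich after expansion if needed.

Bring 10 to 20 million hypoxic cells, a matching stained normoxic culture, and unstained and single-dye controls. Collect both fractions from both cultures, plus all live singlets as mock-sorted assay controls. Use passage-matched normoxic diploids as your reference, because diploids sorted after severe hypoxia may develop enlarged, tetraploid-like nuclei over later passages in normal oxygen. Whether SK-N-AS does this needs checking.

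In the pilot, test Hoechst at 2, 5 and 10 µg/mL for 45 minutes at 37°C and a million cells/mL, replating some to check toxicity. Stain inside the workstation with pre-equilibrated medium after detaching with Accutase. Resuspend at 5 million/mL in HBSS with magnesium, 2% serum, 50 µg/mL DNase I, Hoechst and a far-red viability dye. Transport on ice and filter at 40 µm just before sorting.

Request a UV laser, 100 µm nozzle and pulse-width doublet gating. Aim for at least 100,000 cells per fraction, collected into medium with 20% serum, then spin and plate in 24-well plates with half conditioned medium.

Allow three to five weeks for expansion, but freeze vials and run key assays early. Check every fraction's ploidy and nuclear size after sorting, every other passage and before assays, switching to early vials or verified clones if it drifts. Use short transwell assays and growth-rate-corrected drug responses, since the fractions may divide at different speeds.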